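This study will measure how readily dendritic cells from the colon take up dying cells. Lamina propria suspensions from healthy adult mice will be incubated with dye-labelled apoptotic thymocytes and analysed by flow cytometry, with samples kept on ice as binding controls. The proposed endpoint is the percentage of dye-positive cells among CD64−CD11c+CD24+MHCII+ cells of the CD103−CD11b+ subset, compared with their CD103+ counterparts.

Split the CD103−CD11b+ gate by CD14 and CD26 before scoring uptake. About 30% of it is CD14+, a blend of CD26+ dendritic cells and CD26− atypical macrophages. Those macrophages escape exclusion by CD64, F4/80, CD88 or CX3CR1 and readily eat apoptotic cells, so they could supply much of the apparent dendritic cell signal. Rejecting all CD14+ events would also remove real dendritic cells. We will calculate dye-positive percentages separately for CD14−CD26+ and CD14+CD26+ dendritic cells, and treat CD14+CD26− macrophages as a phagocytic comparison group.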